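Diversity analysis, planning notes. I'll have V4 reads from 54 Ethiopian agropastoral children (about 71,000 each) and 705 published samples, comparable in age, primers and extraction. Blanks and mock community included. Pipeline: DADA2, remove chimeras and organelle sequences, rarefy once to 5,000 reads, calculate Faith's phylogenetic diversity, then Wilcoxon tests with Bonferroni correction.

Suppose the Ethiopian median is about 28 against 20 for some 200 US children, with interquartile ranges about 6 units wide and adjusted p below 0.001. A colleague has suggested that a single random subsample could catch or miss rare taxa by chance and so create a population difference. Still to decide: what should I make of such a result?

A rare organism's sequence may well be drawn in one subsample and missed in the next, but that lottery runs independently for every child. It might shift an individual's diversity by roughly a unit and the group medians by much less. Your gap is eight units, wider than either interquartile range, and the observed spread already includes this noise. Chance subsampling cannot plausibly explain it.

The bacteria also experience the wait between defecation and preservation. In warm, unpreserved stool exposed to air, strict anaerobes stop growing while facultative organisms can multiply. The anaerobes' DNA largely remains detectable, though, and a bloom would crowd rare lineages out of 5,000 reads. Delays in the field would therefore tend to shrink the Ethiopian advantage. Creating it would require severe blooms across much of the US set, which is unlikely and would be visible as excess Enterobacteriaceae.

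Assuming clean blanks, an accurate mock and one shared pipeline and tree, I would read this as substantially higher gut phylogenetic diversity in these Ethiopian children, about 40% higher at 5,000 reads. Repeated rarefaction should reassure your colleague and give essentially the same answer. The comparison does not identify which aspect of diet or environment is responsible.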